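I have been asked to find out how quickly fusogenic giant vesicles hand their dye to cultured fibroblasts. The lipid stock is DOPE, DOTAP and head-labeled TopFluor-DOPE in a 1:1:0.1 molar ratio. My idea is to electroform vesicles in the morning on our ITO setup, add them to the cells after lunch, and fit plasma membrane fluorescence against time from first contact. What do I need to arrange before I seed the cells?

I need a vesicle supply first, because this stock gives no usable giant vesicles in an uncooled chamber. Even if I plasma-cleaned the slides and turned up the field strength and frequency, I would get only a few floating multivesicular objects and no transfer curves. So I will add cooling to those measures straight away, with the chamber at 3 ± 1 °C for a three-hour swell. I will push the AC amplitude higher on successive runs until the harvest is ample, and only then seed the fibroblasts.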